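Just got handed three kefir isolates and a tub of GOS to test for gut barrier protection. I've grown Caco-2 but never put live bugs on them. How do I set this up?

Start with a dose pilot around 10⁵ CFU/mL, because lactobacilli multiply overnight and 10⁷ or more can hide an oligosaccharide's benefit. Your isolates' optimum may differ.

1. Grow Caco-2 on inserts for about 21 days until TEER plateaus. Go antibiotic-free two days beforehand.
2. Assuming they're lactic acid bacteria, grow the isolates overnight in MRS, wash twice, resuspend in culture medium and plate for counts. Extra HEPES might weaken protection.
3. Try tenfold steps from 10³ to 10⁸ CFU/mL apically, with and without GOS. Keep the dose where GOS adds most protection under challenge, since overdosed monolayers can look healthy unchallenged and protective cultures can reach pH 5. If none works, try filtered conditioned medium, with and without neutralizing.
4. Pretreat for four hours, then challenge basolaterally with TNF-alpha and interferon-gamma, 10 ng/mL each, for 24 to 48 hours, refreshing apical medium.
5. Compare untreated, challenge alone, and challenge with GOS (1%, filter-sterilized), each isolate, or both. Run triplicates on three passages, measuring TEER and 4 kDa FITC-dextran flux.

Commercial GOS often contains lactose and glucose, so include a matched sugar control.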